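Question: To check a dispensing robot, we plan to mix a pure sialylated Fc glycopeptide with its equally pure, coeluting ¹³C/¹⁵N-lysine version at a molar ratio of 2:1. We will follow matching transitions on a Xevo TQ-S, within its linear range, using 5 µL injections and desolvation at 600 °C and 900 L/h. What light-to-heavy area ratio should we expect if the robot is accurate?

Best answer: You are putting a labile compound through energetic conditions ahead of detection, which can convert part of it into something else. Enzymologists meet this when supplementary iron, probably by cleaving a peroxide bond, replaces an enzyme's true product with an isomer.

On your instrument, desolvation heat, gas flow and, to a lesser degree, capillary voltage can drive sialic acid loss even when a cone-voltage ramp looks flat. That distorts comparisons between glycoforms, because one loses signal while another gains it.

To distort your ratio, however, the source would have to treat its two members differently. They have the same glycan and peptide, and they enter the spray together. Heavy atoms in lysine make no practical difference to the sugar linkage, so both lose the same fraction, which cancels. Keep your settings, divide the areas as usual, and expect about 2:1.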